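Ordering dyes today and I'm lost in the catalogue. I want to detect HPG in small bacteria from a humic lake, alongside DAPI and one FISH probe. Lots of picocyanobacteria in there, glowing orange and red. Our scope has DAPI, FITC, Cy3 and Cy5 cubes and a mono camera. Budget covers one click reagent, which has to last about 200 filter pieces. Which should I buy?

Buy a green picolyl azide, such as AZDye 488 picolyl azide, and put your FISH probe in Cy3. HPG carries the alkyne, so you need an azide, and anything labelled alkyne or DBCO won't work. The picolyl group speeds the copper reaction, which helps with small cells and with humic material that binds copper.

The FITC channel is your best bet because the picocyanobacterial pigments mainly show in Cy3 and Cy5. Check that your FITC cube has a bandpass emission filter, since a longpass lets orange and red through and your mono camera can't tell them apart. Leave Cy5 free to identify pigmented cells, so you don't score them as FISH positives.

One milligram is plenty. It is roughly a micromole, and 200 pieces at 5 µM in 250 µl each use only a quarter of that. Dissolve it in dry DMSO at 5 mM and freeze small aliquots in the dark. You'll also need copper sulfate, THPTA, sodium ascorbate and aminoguanidine. If your FISH protocol uses agarose, click before embedding, since agarose can raise the background. Check cell and signal retention on a spare piece first.

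If the picolyl version is unavailable, try another supplier. Plain Alexa Fluor 488 azide works for bright cells, but can miss many weakly active ones, and extra dye or copper is unlikely to compensate. Before ordering, look at an unstained filter through the FITC cube. Only if the humic background is severe would I choose a 647 picolyl azide, accepting that you'd have to exclude the pigmented cells.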